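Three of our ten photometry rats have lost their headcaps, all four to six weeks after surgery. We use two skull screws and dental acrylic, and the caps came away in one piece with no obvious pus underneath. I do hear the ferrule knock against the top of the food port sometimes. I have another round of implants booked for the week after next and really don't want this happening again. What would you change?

I'd add anchorage and stop the collisions with the port. Caps coming away whole after a month, without pus, best fit a weak attachment gradually levered loose. Acrylic barely bonds to bone, so your two screws are taking nearly all the load.

For the next round, I would make these changes:

- Use four to six screws, spread over different skull plates, in front of and behind the implant. Drill undersized pilot holes without overheating the bone, and seat the screws firmly without pressing on the dura, leaving room for cement under the heads.
- Remove all periosteum, stop any bleeding, lightly score the skull and dry it thoroughly, since moisture ruins the bond.
- Apply an adhesive cement such as C&B Metabond or Super-Bond to the bone and screws, then build up with acrylic. If you can't get it in time, extra screws and careful preparation generally work well.
- Keep the cap low and smooth, with no cement over skin or muscle, and leave enough ferrule exposed for the sleeve.

Fix the port now, since the remaining seven rats are at risk too. Film one feeding with the patch cord attached, because the sleeve adds considerable height. Fit a taller opening or a projecting cup, and check that entries still register. Look for similar catches on home cage hoppers and lids, make sure the cord moves freely, and steady the cap when connecting and disconnecting.

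If you kept the lost caps, examine the undersides. Clean screws suggest poor purchase or gradual loosening, while attached bone fragments suggest a hard knock. Soft or discolored bone, odor or granulation tissue raises the possibility of low-grade infection, which can occur without pus and warrants a culture and a review of asepsis with your vet.

Check the remaining caps daily, and if one moves, stop tethering that rat and call the vet. Before surgery day, rehearse the new screw layout on a cadaver.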